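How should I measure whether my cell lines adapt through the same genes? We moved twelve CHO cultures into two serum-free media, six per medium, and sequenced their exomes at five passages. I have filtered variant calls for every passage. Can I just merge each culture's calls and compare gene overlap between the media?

Best answer: Run it twice, once with everything and once keeping only mutations detected at two or more passages of the same culture. Apply that rule before merging into genes. Private, one-passage calls lower Jaccard overlap (shared genes divided by genes in either culture), so whichever medium has more can look less repeatable. Allele frequency thresholds and chance corrections will not fix that.

Compare mean within-medium overlap both ways, permuting culture labels, and report both. If filtering closes the gap and the lower-scoring medium loses more genes, those calls probably explain it.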